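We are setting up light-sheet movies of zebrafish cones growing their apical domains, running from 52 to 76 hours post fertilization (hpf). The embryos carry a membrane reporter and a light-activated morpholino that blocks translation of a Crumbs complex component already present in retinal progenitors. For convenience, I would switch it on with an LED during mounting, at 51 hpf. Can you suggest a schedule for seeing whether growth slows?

Give the LED exposure the day before mounting. Subtract about 22 hours from differentiation onset at 52 hpf, and irradiate at 30 hpf. The freed morpholino needs time to bind, and existing protein must then decay, so your schedule would probably film cones that are still well supplied. Even ten hours ahead can be too late. Leftover protein probably protects early layering in the meantime. This lead is only loosely established, so try 24, 30, 36 and 42 hpf, stain for the protein at 52 hpf, and film the latest condition that clearly affects cones while preserving layers.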